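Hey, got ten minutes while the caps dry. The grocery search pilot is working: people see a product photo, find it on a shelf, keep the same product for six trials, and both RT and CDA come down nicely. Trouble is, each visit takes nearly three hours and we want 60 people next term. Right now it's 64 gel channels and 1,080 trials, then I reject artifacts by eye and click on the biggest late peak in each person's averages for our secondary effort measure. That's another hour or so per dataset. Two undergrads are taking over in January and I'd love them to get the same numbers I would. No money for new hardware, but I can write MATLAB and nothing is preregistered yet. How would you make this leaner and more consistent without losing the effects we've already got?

I'd cut channels first, trim trials cautiously, and replace both manual steps with one script.

1. Gel about 16 sites: PO7/8, PO3/4, P7/8, P3/4, O1/2, Pz, CPz, Cz, Fz and both mastoids, plus ground and EOG. Confirm the effects survive by reanalysing the pilot with only those.
2. Rerun the pilot using the first 720 and 900 trials, keeping whole runs. Choose the shortest version that gives adequate power for the CDA decline with 60 people, assuming a smaller effect than the pilot's. Keep all six repetitions.
3. Automate rejection in ERPLAB. Start with 200 ms moving windows, at 75 µV peak to peak for blinks and 100 µV elsewhere, plus a 20 µV step test on horizontal EOG. Screen only from baseline to shelf onset, so search saccades don't cost trials, and tune against your hand-cleaned data.
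4. Replace peak clicking with signed mean amplitude in a fixed window and cluster, chosen from the pilot's waveforms and scalp map averaged across repetitions. Peaks are inflated by noise, which worsens with fewer trials. Photos can evoke a frontocentral negative slow wave instead of the usual late positivity. If yours do, use Cz from 475 to 700 ms, after the N2 and N400. Voltage rises as that negativity shrinks, so don't read it as growing effort. Check that the effect holds, and compare it with RT and CDA, keeping the effort label tentative.
5. Give the undergrads a capping checklist and two supervised sessions each, then have them reproduce your numbers on three datasets.

Try the shortened visit on two or three people, aiming for under two hours, then freeze the script and preregister it with your exclusion rules.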